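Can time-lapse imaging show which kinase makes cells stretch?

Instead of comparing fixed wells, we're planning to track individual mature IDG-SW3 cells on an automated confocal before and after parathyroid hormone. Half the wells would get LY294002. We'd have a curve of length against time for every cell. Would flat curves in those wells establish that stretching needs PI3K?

Those curves record the drug's combined effects on all its targets, however often you image. Expect LY294002 to flatten them, but wortmannin, a more selective PI3K inhibitor, lets these cells elongate.

Run the two chemically unrelated drugs in neighboring wells from your first movie, refreshing the wortmannin. Use sister wells to confirm that each suppresses phospho-Akt from the first frame to the last, and adjust dosing until it does. Then claim a need for PI3K only if both flatten the curves. If just LY294002 does, pursue its other targets.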